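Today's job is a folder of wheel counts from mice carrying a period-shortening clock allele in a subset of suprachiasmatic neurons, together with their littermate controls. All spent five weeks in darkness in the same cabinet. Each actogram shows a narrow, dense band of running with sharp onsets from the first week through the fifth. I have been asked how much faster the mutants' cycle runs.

I should fit a line through each mouse's onsets over the same days and compare the resulting periods between genotypes, as usual. Wheels can mislead with weakened clocks, as when Bmal1 loss in vasopressin neurons leaves faint home-cage rhythms but running disintegrates after 10–20 dark days. These onsets remain sharp in week five, so that concern does not apply, and I would expect motion sensors to give a similar shift. Since experience differs between labs, I will check that the fits follow the final onsets, then report the difference.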